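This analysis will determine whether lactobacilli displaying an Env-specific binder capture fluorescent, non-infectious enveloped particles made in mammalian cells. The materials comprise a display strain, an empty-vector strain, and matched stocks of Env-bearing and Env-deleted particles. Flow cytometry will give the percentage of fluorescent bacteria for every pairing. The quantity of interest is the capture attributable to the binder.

Binding will take place in PBS with 2% BSA and 50 mM methyl-α-D-mannopyranoside, unless the binder recognizes mannose. With albumin alone, Env-deleted particles can adhere more than Env-bearing ones and exaggerate background, probably because producer-cell glycoproteins bind bacterial lectins. As evidence is limited, we will first run every pairing with and without sugar, looking for a severalfold drop in Env-deleted binding with capture preserved. We will report all four percentages and define capture as display minus empty-vector signal for Env-bearing particles in sugar.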